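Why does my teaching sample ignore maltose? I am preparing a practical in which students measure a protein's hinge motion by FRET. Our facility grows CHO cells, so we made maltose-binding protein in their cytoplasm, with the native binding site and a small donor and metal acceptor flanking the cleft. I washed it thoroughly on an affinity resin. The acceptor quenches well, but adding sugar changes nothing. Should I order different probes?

Keep the probes for now, because your protein may have been closed before you added anything. With its native pocket, this protein can leave mammalian cells apparently holding a host ligand, possibly glycogen, through washing and even ion exchange. Maltose binds with micromolar affinity and leaves quickly, but another ligand need not. The evidence is thin and concerns HEK293T cells, so for CHO cells this is a possibility to test.

1. Make the W340A mutant. This is the change that matters most, since weakening the pocket lets you obtain the open state.

2. Titrate the labeled mutant. Expect the maltose Kd to rise from about 2 µM to 280 µM. Occupancy is [L]/(Kd + [L]), so give the students 10 mM for 97% binding. At 1 mM they would reach only 78%.

3. Add a second pair behind the hinge. Closure should lower its efficiency while raising that of your cleft pair. If both native-pocket versions stay at their closed values, prebound ligand is the leading suspect.

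4. In each state, divide donor fluorescence with acceptor by that without. Call this Q, and obtain Qc likewise from a construct lacking the acceptor site. Then E = 1 − Q/Qc.

5. Call the buffer sample open only after seeing a saturable response of roughly the expected size.

6. Convert to distance using E = 1/[1 + (r/R₀)⁶]. Direct inversion somewhat understates the motion, so average the equation over a Gaussian distribution and solve for its mean. For short linkers, assume a full width at half maximum of 8 Å and check 6–9 Å. Such heterogeneity explains a modestly reduced response, but hardly a missing one.

If the practical requires the native pocket, try bacterial expression or unfolding and refolding, and apply the same switching test before class.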